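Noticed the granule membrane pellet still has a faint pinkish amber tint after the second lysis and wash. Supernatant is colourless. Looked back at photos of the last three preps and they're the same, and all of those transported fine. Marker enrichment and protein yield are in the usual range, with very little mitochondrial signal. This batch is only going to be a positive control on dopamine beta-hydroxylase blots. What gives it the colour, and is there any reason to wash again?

The colour is almost certainly cytochrome b561, and there's no reason to wash again. It's a major haem protein of the chromaffin granule membrane, where it passes electrons inward to regenerate ascorbate for dopamine beta-hydroxylase (DBH). Clean membranes are normally pinkish amber, and an integral protein won't wash out. The colourless supernatant argues against leftover haemoglobin, the markers argue against mitochondria, and three good preps looked the same. Another wash would only cost me material.

For the blots, I'll do the following:

- I'll resuspend at 1 to 2 mg/ml with protease inhibitors and freeze single-use aliquots at −80 °C.
- I'll try 0.5, 2 and 5 µg on the first gel, since DBH is abundant and could easily swamp neighbouring lanes.
- I'll use fresh reducing agent and expect a band or close doublet around 70 to 75 kDa. A band near 150 kDa would most likely be incompletely reduced dimer.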